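Biological parts often hold several jobs, so disabling one job can compromise another. Truncating the enzyme DNMT1 sensitizes cells to drugs that remove DNA methylation, but probably also weakens its recruitment of other gene silencers. Drugs acting on those silencers can then activate a still-methylated gene, and demethylation wrongly receives the credit.

**Worked case**

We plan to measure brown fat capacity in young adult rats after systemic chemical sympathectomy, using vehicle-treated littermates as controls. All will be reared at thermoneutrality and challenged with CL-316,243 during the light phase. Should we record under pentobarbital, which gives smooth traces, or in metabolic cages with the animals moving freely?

This treatment also strikes a part with several jobs, inviting us to credit the whole outcome to one. Driving fat corresponds to methylation, and supporting the heart and lungs to the forgotten recruitment. In sympathectomized mice, pentobarbital can make normal brown fat seem badly impaired, probably by limiting oxygen delivery. In rats this is only a suspicion, which a gap that narrows without anesthesia would support.

Choose the awake recording. Pilot the mouse procedure, adjusting temperature and dose for rats: 90 minutes of acclimation at 33 °C, saline to measure handling effects, a settling period, and then 1 mg/kg CL-316,243 subcutaneously. Follow up any deficit with respirometry on freshly digested brown fat, running both groups side by side.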